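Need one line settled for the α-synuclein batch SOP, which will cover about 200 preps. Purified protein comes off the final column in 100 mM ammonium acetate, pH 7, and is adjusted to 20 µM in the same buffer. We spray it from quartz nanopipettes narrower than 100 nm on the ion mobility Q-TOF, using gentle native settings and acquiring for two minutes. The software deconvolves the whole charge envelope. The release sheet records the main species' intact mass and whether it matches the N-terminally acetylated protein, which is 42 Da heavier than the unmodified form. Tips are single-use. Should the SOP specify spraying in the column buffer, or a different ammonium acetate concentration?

Start with what the release sheet needs, which is one mass and a yes or no on acetylation. Unmodified human α-synuclein weighs about 14,460 Da and the acetylated form about 14,502 Da. At ten charges, their peaks sit 4.2 m/z units apart, which a Q-TOF separates easily. A different buffer would be worth the trouble only if this one hid or imitated that gap.

Salt concentration and very narrow tips can both influence how much charge a disordered protein picks up, and how compact it looks by ion mobility. That would matter if you were reporting conformations. However, every charge state belongs to a molecule of the same mass, and the software uses the whole envelope, so moving signal between those peaks leaves your answer unchanged.

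Next consider adducts, meaning ions that stay stuck to the protein. Two sodiums add about 44 Da and one potassium adds about 38 Da, both fairly near 42. But the protein is already purified into a volatile buffer, and narrow tips make tiny droplets that carry little contaminating salt. Adducts should therefore be minor satellites of the main peak, and the instrument can distinguish those mass differences anyway. Ammonia and acetic acid mostly leave as the droplets dry, and any that remain add 17 or 60 Da.

Finally, think about whether the spray will last. A tiny opening can block, and protein can stick to quartz, but 20 µM provides plenty of signal and you need only two minutes from each fresh tip. A blockage would show as lost signal rather than a believable wrong mass, and discarding tips prevents carryover. Changing the buffer would add a handling step to 200 preps without improving the identification.

I am confident the column buffer suits this measurement. Write the line as: "Spray the protein at 20 µM in the column buffer, 100 mM ammonium acetate, pH 7."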